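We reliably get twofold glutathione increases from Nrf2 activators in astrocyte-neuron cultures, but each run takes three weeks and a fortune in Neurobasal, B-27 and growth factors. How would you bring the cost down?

I'd miniaturize first, then stop repeating the early part of the culture. A reliable twofold response should survive a move to 96-well plates at 100 µL, or half-area plates if you're already there. The DTNB recycling assay is cheap, while a luminescent glutathione kit helps if signal becomes limiting.

Next, freeze a large batch of astrocytes and, if you differentiate your neurons, late progenitors. Starting each run from those saves both time and growth factors.

Then test cheaper feeding on one plate. Compare your current recipe with half-strength B-27, N-2 in standard DMEM/F-12, and growth factors halved or withdrawn after differentiation. I'd avoid Advanced DMEM/F-12, which can raise basal Nrf2 activity in human astrocytes and may leave your activators nothing to add. Use half-medium changes, and add factors from single-use aliquots to only that day's medium. Accept a change only if neuronal survival, basal glutathione and fold induction all hold, since antioxidant and cystine levels affect your readout directly. Homemade NS21 can replace B-27, but usually pays only at high volume.

If you're mostly ranking compounds, the biggest saving is to screen on astrocytes alone, which probably supply most of the glutathione increase and can be ready within a week. Check that a few known activators rank the same way, then reserve cocultures for confirming hits.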